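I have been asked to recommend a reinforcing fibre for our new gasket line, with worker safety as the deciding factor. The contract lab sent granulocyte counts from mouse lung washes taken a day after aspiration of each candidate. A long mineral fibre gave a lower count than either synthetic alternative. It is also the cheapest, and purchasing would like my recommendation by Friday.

The apparent winner is a long mineral fibre, which lavage can flatter, possibly because congested lung releases few cells. Before recommending it, I need unlavaged lungs from every group at the same dose and time, with all lobes scored blind for infiltrates, early granulomas and interstitial thickening. If its lesions are severe, I will report the comparison as unresolved and show both readouts. It earns the label "weakly inflammatory" only if both are low. Nobody knows how often such rankings reverse, and long-term safety needs separate evidence.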